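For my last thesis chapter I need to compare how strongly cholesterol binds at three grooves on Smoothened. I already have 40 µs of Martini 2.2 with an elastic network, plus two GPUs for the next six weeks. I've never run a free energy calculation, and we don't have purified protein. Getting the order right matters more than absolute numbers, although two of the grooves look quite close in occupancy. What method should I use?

I'd use binding saturation curves from equilibrium Martini runs, which need only familiar tools.

1. Analyse your existing 40 µs with PyLipID, checking that each groove exchanges cholesterol dozens of times. Also check bulky groove side chains, which the network leaves free to swing into the membrane and skew your ranking. If one flips out but stays inward in experimental structures and atomistic runs, restrain it throughout the new simulations.
2. Simulate about six concentrations from 1 to 30% cholesterol, with five 5 µs repeats each, benchmarking speed first. Use 20 fs steps, lincs-order 8 and lincs-iter 2 to avoid cholesterol temperature artefacts.
3. Fit occupancy against free cholesterol for apparent Kd values, keeping site definitions fixed and bootstrapping over repeats. Low concentrations may separate grooves that look alike near saturation.

If a groove is buried or rarely exchanges, use alchemical free energy perturbation on all three, allowing two weeks to learn it. Umbrella sampling suits grooves with a clear lateral exit. Report differences below about 2 kJ/mol as ties.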